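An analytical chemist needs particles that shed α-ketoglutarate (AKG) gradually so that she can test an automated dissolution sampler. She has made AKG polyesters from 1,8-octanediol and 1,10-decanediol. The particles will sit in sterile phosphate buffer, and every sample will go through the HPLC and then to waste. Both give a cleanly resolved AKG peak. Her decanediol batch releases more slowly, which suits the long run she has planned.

**When is slow release a poor reason to choose a diol?**

It misleads when the particles will meet cells. Hydrolysis frees one diol per AKG, and decanediol particles can suppress osteoblast differentiation and amplify macrophage inflammation, whereas octanediol particles promote differentiation. Tolerability then comes first.

**Does that concern apply to her run?**

No, it does not. Her samples pass from sterile buffer to the HPLC to waste, so no cells are exposed.

**Which batch should she use?**

She should use the decanediol batch, because its measured release fits her schedule.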